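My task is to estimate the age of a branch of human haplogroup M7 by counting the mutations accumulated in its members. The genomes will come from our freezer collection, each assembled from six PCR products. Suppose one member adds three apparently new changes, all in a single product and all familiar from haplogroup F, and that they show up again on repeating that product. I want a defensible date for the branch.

Before counting those changes, I need to know that this person belongs in M7. The F-like product could be the only one from their DNA, with the other five from a different template. It would repeat just as well, and my date would rest on mutations that never occurred on this branch. I'll sequence that whole product and a segment carrying M7 markers from stock, with a blank. If both hold, the genome stays in. If the M7 markers fail, I'll resequence the entire genome and reassign it before calculating any age.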